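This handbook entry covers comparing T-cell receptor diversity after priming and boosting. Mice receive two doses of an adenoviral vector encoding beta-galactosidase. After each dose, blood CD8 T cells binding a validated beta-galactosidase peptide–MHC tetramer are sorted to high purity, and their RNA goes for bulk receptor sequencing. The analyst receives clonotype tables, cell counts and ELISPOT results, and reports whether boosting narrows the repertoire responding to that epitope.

1. Compare each mouse's prime and boost samples directly. Unsorted blood would require a sequenced empty-vector group, because vector alone can reduce diversity as much as vaccine. These cells were tetramer-sorted, so their specificity is already established.

2. Match cell input and downsample to equal depth, because larger samples reveal more clonotypes.

3. Calculate D = exp(−Σ p ln p) from clonotype frequencies p, then log10(D_boost/D_prime), so each mouse is its own reference.

4. Report consistently negative values as narrowing for this epitope, since only its responders were sequenced.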